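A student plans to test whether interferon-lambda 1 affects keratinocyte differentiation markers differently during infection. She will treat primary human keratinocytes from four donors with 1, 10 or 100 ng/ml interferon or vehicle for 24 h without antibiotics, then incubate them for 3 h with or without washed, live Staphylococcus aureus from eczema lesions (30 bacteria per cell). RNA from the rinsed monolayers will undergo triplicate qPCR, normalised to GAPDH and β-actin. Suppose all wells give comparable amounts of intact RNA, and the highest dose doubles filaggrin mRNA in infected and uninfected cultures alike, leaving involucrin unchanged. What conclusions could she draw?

Her qPCR measures filaggrin transcripts relative to reference transcripts in the cells that remain attached, so I would first ask whether bacterial killing could produce the rise. S. aureus can damage keratinocytes, but to double the signal, it would have to remove a large, selective share of the cells or halve both reference transcripts. Comparable yields of intact RNA argue against that. More decisively, the same doubling occurs without bacteria, where bacterial killing cannot explain it. Bacterial RNA should contribute little after rinsing and won't amplify with human-specific primers.

Could interferon simply have shifted confluence and differentiation generally? Similar RNA yields and unchanged involucrin make a large shift unlikely. Unchanged involucrin also argues against drifting references, which would move both markers together. If interferon did nothing, she would expect filaggrin to match vehicle in both arms.

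She can conclude that 100 ng/ml interferon-lambda 1 raises filaggrin mRNA about twofold without changing involucrin, and that this infection does not detectably alter the response. She should report the interferon-by-infection interaction with its confidence interval, since four donors could miss a modest difference. The finding applies to these transcripts after pretreatment and a three-hour challenge, while claims about filaggrin protein or barrier function would need their own measurements.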